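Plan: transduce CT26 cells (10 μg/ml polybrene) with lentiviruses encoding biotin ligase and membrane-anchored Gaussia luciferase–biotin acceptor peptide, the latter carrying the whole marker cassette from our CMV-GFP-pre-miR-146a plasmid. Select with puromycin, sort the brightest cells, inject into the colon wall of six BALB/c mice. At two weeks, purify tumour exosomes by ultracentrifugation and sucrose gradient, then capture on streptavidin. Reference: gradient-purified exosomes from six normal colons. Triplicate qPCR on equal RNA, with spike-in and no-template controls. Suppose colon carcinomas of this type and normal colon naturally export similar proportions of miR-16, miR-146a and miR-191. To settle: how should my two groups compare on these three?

The whole marker cassette includes pre-miR-146a as well as GFP, so these cells will overexpress one of the microRNAs being measured. Sorting the brightest cells favours the strongest producers, and the excess will reach their exosomes. Normal colon has no such transgene. Could the membrane tag also alter shedding or cargo? Equal RNA input largely removes yield differences, and the tag has no obvious reason to favour any of these three.

Expect miR-146a to be clearly higher in tumour exosomes, as an artefact, with miR-16 and miR-191 roughly similar between groups. Spike-in and no-template controls will not expose this. Rebuild the vector with GFP alone before injecting mice.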